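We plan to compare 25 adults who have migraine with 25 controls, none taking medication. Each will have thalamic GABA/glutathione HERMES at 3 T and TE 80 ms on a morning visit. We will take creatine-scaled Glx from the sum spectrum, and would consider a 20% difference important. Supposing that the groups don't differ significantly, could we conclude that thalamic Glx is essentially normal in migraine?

Best answer. Drug effects would be most reviewers' first thought, but your participants are unmedicated. Look instead at the attempt to infer absence from a small signal that shares its place with others. If fitting adds scatter, as overlap plausibly does, real differences become hard to detect and a negative test says little.

For your measure, the coefficient of variation (CV) may reach 43–70%. At 80% power and a two-sided 0.05 threshold, you need about 16 × (CV/d)² per group, where d is the percentage difference. That means roughly 75 to 200, so you could easily dismiss a real effect.

Avoiding subtraction does not guarantee steadier Glx. The GABA difference spectrum also uses every transient and tends to vary less among adults, around 28–42% here, while the sum can depend on linewidth too. Neither dependably ranks people like short-TE PRESS, and rescaling cannot mend that.

Make same-voxel short-TE PRESS your primary measure, and report a confidence interval. If you cannot, prespecify the difference spectrum and call the result exploratory. Not every lab finds this pattern, so check each CV and linewidth correlation before unblinding, and recalculate what you could have detected.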